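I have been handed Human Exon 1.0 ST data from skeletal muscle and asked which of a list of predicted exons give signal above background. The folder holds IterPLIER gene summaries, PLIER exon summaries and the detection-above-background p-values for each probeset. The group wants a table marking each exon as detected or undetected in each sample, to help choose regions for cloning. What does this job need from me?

Those two summary files make me pause. Subtracting IterPLIER gene changes from PLIER exon changes on this array produces false skipping in genes that go up and false inclusion in genes that go down, and for that job I would switch to RMA. But my table involves no such subtraction. Detection p-values come from comparing probe intensities with background probes of matching GC content, so neither summary enters into them. I will use the supplied p-values, apply the group's usual detection cutoff, and fill in the table without reprocessing.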